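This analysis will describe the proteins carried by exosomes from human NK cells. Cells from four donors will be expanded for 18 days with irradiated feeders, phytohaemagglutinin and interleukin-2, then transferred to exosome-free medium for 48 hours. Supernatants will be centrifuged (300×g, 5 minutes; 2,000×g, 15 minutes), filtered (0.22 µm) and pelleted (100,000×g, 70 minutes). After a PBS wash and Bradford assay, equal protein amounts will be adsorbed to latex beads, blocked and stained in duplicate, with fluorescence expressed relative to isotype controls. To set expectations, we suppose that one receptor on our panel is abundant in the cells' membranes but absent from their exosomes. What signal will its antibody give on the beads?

Let's draw two beads, both coated with the same preparation and blocked alike. One gets the receptor antibody and the other its isotype control. Bead autofluorescence and protein loading are shared, so we need to ask what else could make the first brighter.

We could have receptor on fragments of broken cells. That error would not cancel, because only the specific antibody would recognise it. However, the low-speed spins and filter remove cells, most apoptotic bodies and large debris. Some small membrane fragments will pass and pellet, and washing won't remove them, but they must compete with exosomes for bead surface. For a clear positive, plasma membrane would need to make up an appreciable share of the coat. Extensive death during the 48 hours could do that, but nothing here suggests it, and we have no step that deliberately disrupts cells. Viability at harvest is a sufficient routine check.

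We could also have antibody sticking through its Fc region, since NK material may carry CD16. With subclass, fluorophore and concentration matched, both beads should experience about the same binding. Differences in labelling or stickiness may leave a small offset, but are unlikely to mimic an abundant antigen.

So we expect fluorescence at or near the isotype level, a ratio of about 1, or about zero after subtraction, across the four donors. Proteins actually carried on the exosome surface should stain above that. The receptor's abundance on the parent cells will not by itself produce a signal on the beads.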